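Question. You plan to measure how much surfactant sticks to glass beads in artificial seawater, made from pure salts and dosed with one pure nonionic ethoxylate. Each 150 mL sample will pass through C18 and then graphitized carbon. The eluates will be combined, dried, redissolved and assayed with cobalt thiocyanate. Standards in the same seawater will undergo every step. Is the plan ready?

Model answer. Incomplete recovery is the obvious concern, but the standards pass through the same cartridges and so allow for it.

Combining extracts matters when one brings along something that disturbs detection of the other's contents. Similarly, an enzyme that opens DNA adapters works poorly in a finished joining reaction, probably because of leftovers. With natural seawater, pooling reunites surfactant classes that the cartridges partly separated, so anionics mask cationics and cationics inflate nonionics.

That requires a second class, and this water contains only one surfactant. Both eluates hold the same compound, so mixing them simply gathers it in one vial. The plan is ready: combine the eluates, run the assay, and read it against the processed standards.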